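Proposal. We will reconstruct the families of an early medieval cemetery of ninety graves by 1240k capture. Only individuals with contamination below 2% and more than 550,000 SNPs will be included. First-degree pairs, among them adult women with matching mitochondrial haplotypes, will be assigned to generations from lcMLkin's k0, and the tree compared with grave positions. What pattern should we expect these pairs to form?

Review. Readers will ask about contamination, but your inclusion limit deals reasonably with that.

I am more concerned that each assignment depends on a single total, in pairs where nothing else excludes either answer. Totals conceal how their contributions are distributed. A case measured wrongly can thus be indistinguishable from a different kind of case measured correctly, and the plot looks equally persuasive either way.

Expect two clusters, with parents and children near zero and siblings near 0.25. However, the second may contain a parent and child, because lcMLkin can overestimate k0 that much. The evidence is too thin to give a rate, and although genotype errors can imitate unshared DNA, the cause is unknown. A mother would then be drawn beside her daughter, displacing the branches attached to them.

Your SNP threshold does not make k0 decisive, so please add two checks for all first-degree pairs, without waiting for the tree to conflict. Impute individuals separately with GLIMPSE, run ancIBD, and plot number against summed length for segments longer than 12 cM. Parent–child pairs should approach the full autosomal length, and siblings three quarters of it in more segments. Then plot pseudo-haploid mismatch along the chromosomes. If unrelated pairs average 0.24, parent and child should stay near 0.18, while siblings move among 0.12, 0.18 and 0.24. Enlarge the 1 Mb starting windows until the standard error is well below 0.06. Prefer these checks to k0 when they agree, and report the type as unresolved when they don't.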